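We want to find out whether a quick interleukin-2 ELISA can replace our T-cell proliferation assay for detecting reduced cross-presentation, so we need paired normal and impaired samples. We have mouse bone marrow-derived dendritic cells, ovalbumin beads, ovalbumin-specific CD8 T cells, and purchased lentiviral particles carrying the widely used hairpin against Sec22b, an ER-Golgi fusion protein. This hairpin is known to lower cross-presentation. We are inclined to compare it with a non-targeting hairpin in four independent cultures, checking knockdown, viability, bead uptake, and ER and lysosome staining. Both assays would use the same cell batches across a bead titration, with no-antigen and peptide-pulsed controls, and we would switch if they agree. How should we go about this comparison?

The hairpin serves here as a source of impaired cells, so what matters is whether it lowers cross-presentation. Hairpins can silence unintended transcripts, and the effect of this one may not be wholly due to loss of Sec22b. That would matter for a claim about mechanism. In this comparison, both assays receive the same cells, and a reduction in presented antigen is an equally valid test whichever transcript is responsible.

A more relevant possibility is that transduction changes dendritic cell health, maturation or ability to stimulate T cells generally. The non-targeting hairpin matches the lentiviral exposure, while viability and bead uptake reveal dying or poorly phagocytic cells. Peptide pulsing bypasses antigen processing, so a preserved peptide response alongside a reduced bead response would place the defect upstream of T-cell recognition. The design already separates these explanations.

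The two readouts also have different response curves. Interleukin-2 is secreted early and consumed by activated T cells, whereas proliferation accumulates over days and can plateau once most cells have been triggered. At a single high antigen dose, either could conceal a real reduction. The bead titration covers this by showing where each assay responds and whether both detect a shift between normal and impaired cells. If the ELISA is too insensitive at low doses, that will appear as disagreement, which is a legitimate answer to the question. Background cytokine is addressed by the no-antigen wells and the matched control cells.

Four cultures would be too few to estimate tight numerical limits of agreement. However, running both assays on each batch removes much of the variation between cultures, and four independent paired titrations are reasonable for judging whether a clear reduction is detected consistently.

None of these concerns is likely to mislead the comparison. Go ahead as planned, and switch to the ELISA if it agrees with proliferation in distinguishing impaired from control cells across the four cultures.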